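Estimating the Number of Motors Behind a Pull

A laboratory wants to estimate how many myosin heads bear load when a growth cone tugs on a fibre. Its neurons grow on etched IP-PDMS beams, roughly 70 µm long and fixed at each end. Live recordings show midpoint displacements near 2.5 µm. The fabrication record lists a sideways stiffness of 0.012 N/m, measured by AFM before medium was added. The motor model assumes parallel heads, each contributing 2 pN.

The motor count is proportional to beam stiffness, so first establish that stiffness under liquid. The recorded value implies 30 nN and 15,000 heads. Yet simply submerging such a beam can cut its stiffness to about a sixth, which would mean 5 nN and 2,500 heads. Treat this corrected count as provisional, because the factor is known for only one material, shape and etching process.

To obtain a defensible count, proceed as follows.

1. Print matching beams near the substrate edge. Mount the substrate at 90° so that the AFM loads their thin width, as the growth cones do.
2. Select a calibrated tipless cantilever with stiffness k_c within threefold of the anticipated wet value, here 0.002 N/m.
3. Under liquid, take slow force curves on rigid substrate and at midspan. Let S be the first slope divided by the second. With cantilever tilt θ, calculate k = k_c/[(S − 1)cos²θ].
4. Repeat in 37°C medium over the culture period. Expect little additional change within two days. Test linearity to 2.5 µm, and read forces from the curve itself if it bends.
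5. Measure displacement δ in living cultures, since fixation and drying can distort beams. Accept only beams that carry one cell and recoil on release.
6. Calculate F = kδ at midspan, allowing for greater stiffness near the anchors, and divide by 2 pN.

A calculation from the modulus would undercount the motors. Wet beams can be about three times stiffer than finite elements without prestress predict, and eight times stiffer than 192EI/L³. Shrinkage tension is a plausible but untested cause. Do not use these models to replace the measurement or to scale it for large deflections.

Neuronal traction is typically around 5–10 nN. If your average reaches tens of nanonewtons, revisit the calibration before counting motors.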